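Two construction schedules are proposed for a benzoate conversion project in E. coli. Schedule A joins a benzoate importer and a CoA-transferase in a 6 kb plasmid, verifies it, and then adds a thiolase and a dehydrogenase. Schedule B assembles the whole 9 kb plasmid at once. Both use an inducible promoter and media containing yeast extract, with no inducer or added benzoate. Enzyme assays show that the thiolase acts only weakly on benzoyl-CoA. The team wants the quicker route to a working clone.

Question 1. Which schedule is the better bet?

Answer. Schedule B is, despite having more fragments. Schedule A passes through cells that make benzoyl-CoA but cannot dispose of it. Basal expression acting on trace acids from the medium may sequester enough CoA to prevent those cells from forming colonies.

Question 2. Does the weak thiolase undermine that choice?

Answer. It probably does not. A small CoA reserve can be emptied by a slow drain and protected by an equally slow return. The thiolase and dehydrogenase draw on host metabolites to make less stable thioesters, whose hydrolysis restores CoA. If the team prefers two stages, it should install these two genes first.

Question 3. How sure can the team be of its result?

Answer. No dependable success rates exist, and the mechanism has not been measured directly. Trying Schedule A on both minimal and rich plates would help test it. Any final clone needs an activation assay and an uptake check, comparing growth with an importer-free strain across benzoate levels, with inducer present and absent.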